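A score that responds to an incidental trait favours whichever group has more of it. In fly intestines, large stem cells have more irregular outlines. The cell-death inhibitor DIAP1 can enlarge them, for reasons unknown, and so imitate a shape defect blamed on a silenced gene.

In visual search, people who are strongly drawn to distractors have more room to improve. They score highly for learning to ignore a location, and correlates of their distractibility get credited to learning.

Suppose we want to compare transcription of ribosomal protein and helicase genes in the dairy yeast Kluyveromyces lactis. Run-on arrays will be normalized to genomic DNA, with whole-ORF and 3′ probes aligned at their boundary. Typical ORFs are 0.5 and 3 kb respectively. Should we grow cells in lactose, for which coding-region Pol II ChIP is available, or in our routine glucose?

These families differ in build as well as function, and build may enter the score. Shortness could do for ribosomal genes what largeness does for cells, or distractibility for observers. In Saccharomyces, run-on declines with length beyond what ChIP supports, even within one probe design. If that carries over, the ribosomal lead will be exaggerated.

The families offer few length-matched pairs, so choose lactose and check against ChIP. Using all shared genes, fit each assay's log2 z-scores against length, one probe design at a time. Agreeing curves need no correction. Otherwise, subtract the run-on curve's departure from the ChIP curve from each gene's run-on score before comparing families.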